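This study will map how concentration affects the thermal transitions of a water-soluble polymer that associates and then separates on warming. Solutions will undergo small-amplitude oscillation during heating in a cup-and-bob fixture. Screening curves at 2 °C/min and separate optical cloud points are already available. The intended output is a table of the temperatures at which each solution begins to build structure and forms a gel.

The first analysis will establish an acceptable heating rate. We will measure the G′ upturn at 5 rad/s using 0.2, 0.5, 1 and 2 °C/min. Every run will use a new aliquot because associations dissolve slowly. Only the slow range in which onsets agree within repeatability will enter the table. If no such range appears, we will go slower.

Screening values will not be adjusted downward for presumed sample lag. They may already be too low, possibly because the sensor heats later than the solution. Nor will turbidity supply a correction, since its rate dependence can run the opposite way. Evidence across instruments is inconsistent, so we will determine the direction and size locally and check the offset with a thermocouple in the sample.

After confirming that the upturn stays fixed over 1–30 rad/s, we will tabulate it as the pre-gel onset, which can precede both gelation and clouding. Gel temperatures will be assigned separately, where tan δ loses its frequency dependence in isothermal sweeps. The raw modulus crossover will not be used because it can miss gelation by several degrees.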